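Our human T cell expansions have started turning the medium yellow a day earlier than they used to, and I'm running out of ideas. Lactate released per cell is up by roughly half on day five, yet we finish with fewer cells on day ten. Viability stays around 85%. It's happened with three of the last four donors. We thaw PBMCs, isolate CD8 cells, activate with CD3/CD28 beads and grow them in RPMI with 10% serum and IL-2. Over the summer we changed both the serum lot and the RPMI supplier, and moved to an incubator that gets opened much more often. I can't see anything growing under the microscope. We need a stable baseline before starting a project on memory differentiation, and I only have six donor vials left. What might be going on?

My best bet is the new serum lot, followed by the RPMI formulation. Either can shift activation and leave cells more glycolytic but expanding poorly, and early acidification then slows growth further. Compare the RPMI sheets for glucose, bicarbonate, HEPES and especially glutamine, adding 2 mM fresh if in doubt. The incubator is less likely, since losing CO2 turns medium pinker.

Test spent medium for mycoplasma by PCR first, because you wouldn't see it. If it is positive, discard the cultures and opened reagents.

Then split one donor vial four ways, crossing old and new serum with old and new RPMI. If the old serum is gone, borrow a lot proven with T cells. Use a quiet incubator, with a duplicate plate in the busy one. Keep beads at 1:1 and IL-2 constant, and from day three dilute to 0.5 million cells per mL every two days. Measure lactate over a fixed 24 hours around day five, and count through day ten.

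Confirm the winner with a second donor and reserve that lot, leaving four vials. If nothing separates, try fresh IL-2 and remove the beads on day three. Also stain the starting cells for CCR7 and CD45RA, since donors rich in effector cells expand less well. A fresh buffy coat would spare your vials for further troubleshooting.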